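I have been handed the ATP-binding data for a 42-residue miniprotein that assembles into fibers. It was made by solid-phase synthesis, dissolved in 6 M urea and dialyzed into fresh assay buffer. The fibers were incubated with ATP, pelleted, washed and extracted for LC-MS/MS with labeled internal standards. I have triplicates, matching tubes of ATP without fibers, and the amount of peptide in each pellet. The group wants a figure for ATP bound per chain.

I should subtract the fiber-free ATP tubes and divide by the peptide recovered. The samples I already have are enough for that.

I did stop to think about the urea and dialysis. When a protein comes out of cells, it can hold on to their ATP and ADP through both treatments. A tube without protein cannot show that contribution, so I would then need to extract some protein that had never been given ATP. These chains, however, were built on a resin and have only been in clean solutions since. They never had a host, and their first contact with ATP was our incubation.

For each replicate, I will therefore calculate ATP per chain = (moles of ATP in the fiber extract − moles in the matching blank)/moles of peptide in that pellet. The blank covers free ATP left in the tube after washing, and using the measured pellet allows for fibers lost along the way.

I will report the mean and its uncertainty as a lower bound, since some bound ATP may come off in the washes.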